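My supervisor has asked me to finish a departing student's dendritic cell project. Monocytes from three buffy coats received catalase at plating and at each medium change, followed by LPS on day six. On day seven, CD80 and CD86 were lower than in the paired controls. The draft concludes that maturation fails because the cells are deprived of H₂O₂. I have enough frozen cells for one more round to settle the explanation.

Spend the remaining cells on measuring oxidants in both compartments and trying to reverse the defect with an intracellular antioxidant. That is my plan, because the draft assumes that production stays constant for a week. Cells apparently can increase it, leaving them with more oxidant signal even as the medium loses peroxide. Repeating the marker stain alone would never reveal that.

Each donor gets six conditions: vehicle, MitoQ and DPI, each with and without catalase. I'll titrate around 20 nM MitoQ and 10 µM DPI, accepting only doses that lower the signal without costing viability. On days one and seven, I'll assay supernatants with Amplex UltraRed plus peroxidase and stain the cells with CellROX. My readout is each donor's catalase/control ratio of medians, after removing each arm's own unstained background.

Brighter cells in peroxide-depleted medium, with CD86 rescued by suppression, would mean rewriting the conclusion around increased intracellular oxidants. If the compounds reproduce or worsen the defect, the draft gains support. There is little precedent, and these reagents can't establish the oxidant or its source, so I'll claim neither.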